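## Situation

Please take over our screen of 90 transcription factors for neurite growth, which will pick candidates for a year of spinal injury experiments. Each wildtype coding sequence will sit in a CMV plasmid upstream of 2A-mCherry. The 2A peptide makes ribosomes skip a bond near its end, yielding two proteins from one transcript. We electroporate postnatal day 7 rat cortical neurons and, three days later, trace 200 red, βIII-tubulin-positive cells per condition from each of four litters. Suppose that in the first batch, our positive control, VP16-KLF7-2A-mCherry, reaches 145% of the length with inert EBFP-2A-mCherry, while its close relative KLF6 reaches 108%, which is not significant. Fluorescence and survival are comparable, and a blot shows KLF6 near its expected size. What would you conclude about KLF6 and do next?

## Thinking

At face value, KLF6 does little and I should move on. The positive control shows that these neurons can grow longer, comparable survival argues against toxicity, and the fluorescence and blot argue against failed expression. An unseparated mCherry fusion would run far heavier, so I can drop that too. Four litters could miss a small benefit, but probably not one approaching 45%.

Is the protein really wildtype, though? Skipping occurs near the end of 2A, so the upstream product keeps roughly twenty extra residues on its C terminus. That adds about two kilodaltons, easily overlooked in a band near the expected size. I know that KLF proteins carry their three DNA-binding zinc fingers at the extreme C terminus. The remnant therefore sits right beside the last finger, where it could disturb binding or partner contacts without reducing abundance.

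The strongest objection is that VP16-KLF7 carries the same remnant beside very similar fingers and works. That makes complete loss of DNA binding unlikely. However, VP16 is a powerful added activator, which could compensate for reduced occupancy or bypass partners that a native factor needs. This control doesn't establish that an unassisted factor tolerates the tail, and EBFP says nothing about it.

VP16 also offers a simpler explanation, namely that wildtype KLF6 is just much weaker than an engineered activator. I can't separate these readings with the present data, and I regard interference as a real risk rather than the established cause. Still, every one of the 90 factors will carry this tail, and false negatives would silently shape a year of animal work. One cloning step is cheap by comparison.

Which construct would separate those readings? Putting mCherry first would free the C terminus, but the tail is only one way that linkage could hurt. The shared transcript might yield less KLF6, or a minority of unseparated protein might interfere, and a band near the right size excludes neither. A second negative from a 2A construct would leave me just as uncertain. The clean test is KLF6 with its own stop codon and nothing attached.

I still need to recognize transfected cells. Plasmids electroporated together usually enter the same cells, so I can use one part separate reporter plasmid to four parts test plasmid, making reporter-only cells uncommon. I'll confirm by immunostaining that the fluorescent neurons have elevated KLF6.

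So I'll record KLF6 as unresolved and hold further batches while I compare untagged CMV-KLF6 with the present construct in the same day 7 litters, each against its matching EBFP control at equal total DNA. If untagged KLF6 clearly outgrows the linked version, the design is hiding activity, whatever the mechanism, and I'll run the library untagged with a separate reporter. Only if the untagged gene also stays near baseline will I score KLF6 as weak in this assay.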